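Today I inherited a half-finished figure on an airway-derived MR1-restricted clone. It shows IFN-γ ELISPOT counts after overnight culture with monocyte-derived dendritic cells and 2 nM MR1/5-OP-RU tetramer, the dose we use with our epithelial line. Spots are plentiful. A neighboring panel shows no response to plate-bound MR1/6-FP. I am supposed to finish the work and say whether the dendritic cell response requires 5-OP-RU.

These panels differ in format as well as ligand, so one cannot serve as the control for the other. Dendritic cells take up tetramer, and with them a large dose of the 6-FP version can trigger a clone despite a blank plate-bound result. Nobody knows why, or whether it extends beyond the one clone in which it is known.

Our dose is also far too high. Dendritic cells reach half-maximal responses at roughly 0.2–1 pM, several hundredfold below cell lines.

I will rerun both tetramers side by side on dendritic cells, from 0.002 pM through 2 nM. Cocultures without tetramer will define background. The 6-FP counts get their own curve, and I will check every point, especially the last few. For the figure, I want a dose where 5-OP-RU is convincingly positive, short of its plateau, and paired with a quiet control.

If 6-FP climbs, I will show where it starts and test it with coated wells, T cells alone, and anti-MR1 against isotype across doses. Until the rerun, I cannot attribute all the spots at 2 nM to 5-OP-RU.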